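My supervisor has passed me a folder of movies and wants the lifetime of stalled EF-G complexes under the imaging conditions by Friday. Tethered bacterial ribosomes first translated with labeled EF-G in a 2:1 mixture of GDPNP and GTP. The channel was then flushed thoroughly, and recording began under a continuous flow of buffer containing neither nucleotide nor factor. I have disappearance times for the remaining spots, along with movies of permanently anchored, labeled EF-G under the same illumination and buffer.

A GDPNP stall can apparently end through nucleotide exchange, with EF-G staying on the ribosome until it picks up GTP and hydrolyzes it. That picture is inferred from kinetics, and it matters when both nucleotides are in solution. Rebinding of analog then prolongs the stall, and I would need several ratios at constant total nucleotide, each with its own fitted lifetime and fraction.

These movies, however, were recorded after the flush. No GTP is available to rescue a complex, no analog pool competes with it, and the flow removes anything released. The 2:1 mixture only prepared the complexes. I can do a standard dissociation analysis without a titration.

1. I will set time zero at the first frame and keep single EF-G spots that coincide with ribosomes. Missing the start of an exponential dwell does not bias its remaining lifetime.

2. I will record when each spot disappears. Any spot still present in the last frame counts as censored, since dropping it would shorten my estimate.

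3. For a single exponential, I will calculate τobserved as the total observed time of all spots, including censored ones, divided by the number of disappearances.

4. I will compare that exponential with the survival curve and add a second component only if there is a clear, systematic mismatch.

5. I will obtain τbleach from the anchored control in the same way and apply 1/τ = 1/τobserved − 1/τbleach. If the two measured lifetimes are close, the subtraction will be unreliable, and I will ask for movies at lower power.

6. I will resample spots from both sets to get a 95% interval.

On Friday I will report τ as the lifetime, in nucleotide-free buffer, of the complexes that survived the wash. That is the quantity I was asked for, and these movies measure it.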